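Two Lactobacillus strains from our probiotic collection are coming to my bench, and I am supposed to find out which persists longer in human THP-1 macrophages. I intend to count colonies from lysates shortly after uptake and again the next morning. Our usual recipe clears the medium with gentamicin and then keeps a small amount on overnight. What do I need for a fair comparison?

I should use a short kill, wash thoroughly, and go on without gentamicin. I'll pick a dose that eliminates both strains in our medium within one to two hours, take a baseline after washing, and plate supernatants with every lysate.

My reason comes from Burkholderia in mouse bone marrow-derived macrophages. There, a continuing kanamycin dose that barely kills in medium lowers recovery of two species and makes the more sensitive look inferior, though they multiply similarly without it. Sharing a recipe doesn't guarantee fairness.

Is this sure to work for me? I can rely on the effect in that system, but it isn't established for gentamicin, lactobacilli or THP-1 cells. A whole night without drug may also allow outside regrowth, so that duration is something to try, with the supernatant plates as my check.

If I turn out to need overnight gentamicin, I'll divide each strain's wells after the kill between our usual dose and none. I'll adopt the drug only if it leaves both survival and the strain difference unchanged.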